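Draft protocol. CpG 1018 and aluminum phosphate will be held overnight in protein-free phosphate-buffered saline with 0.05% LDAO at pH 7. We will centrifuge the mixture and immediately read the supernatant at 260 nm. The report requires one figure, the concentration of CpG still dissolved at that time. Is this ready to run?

Comments. This resembles a depletion assay, in which unrelated losses can be lumped together and all attributed to binding. Indeed, 0.05% LDAO can remove CpG from clear, neutral saline, probably by precipitation, with or without aluminum. On this negative adjuvant, that could masquerade as adsorption. Results differ between laboratories, so a binding claim would require a recovery check.

The error arises, however, only when the missing material is assigned a fate. You want what remains dissolved, and you measure that directly. The figure is valid whether the rest adsorbed or precipitated, so go ahead.

1. Centrifuge after the overnight hold, and sample without disturbing the pellet.
2. Read against a matched blank, diluting into the linear range if necessary.
3. Calculate mg/mL as A260/(25.6 × path length in cm), correct for dilution, and report it as dissolved CpG.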